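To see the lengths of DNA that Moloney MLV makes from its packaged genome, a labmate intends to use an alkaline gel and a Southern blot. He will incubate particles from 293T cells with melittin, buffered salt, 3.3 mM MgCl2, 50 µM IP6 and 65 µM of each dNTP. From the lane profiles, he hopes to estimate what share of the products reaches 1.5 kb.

That part of the lane will be nearly empty, because the recipe lacks ribonucleotides. They aren't building blocks for DNA, but in this buffer the particles need millimolar amounts to make long products efficiently, however those products are detected. His blot would understate what the cores can do. Adding GTP, UTP or more IP6 would stabilize the cores without solving the problem. He should keep IP6 at 50 µM and add either ATP or CTP, pH-matched, to 6.7 mM before starting the incubation.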